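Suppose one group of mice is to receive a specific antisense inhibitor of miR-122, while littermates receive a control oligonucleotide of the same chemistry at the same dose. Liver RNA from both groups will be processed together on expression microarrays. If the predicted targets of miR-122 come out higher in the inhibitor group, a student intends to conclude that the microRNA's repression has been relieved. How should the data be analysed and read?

Compare every gene with itself in the control livers, since all three answers rest on that comparison.

**Question 1. What should the student calculate?**

First, normalize the arrays together and keep the genes expressed in liver, using one gene list for both groups. Second, subtract each gene's mean log2 signal in control mice from its mean log2 signal in inhibitor-treated mice. Third, mark the genes that TargetScan predicts to carry conserved sites for the miR-122 seed, the short stretch that recognizes targets. Fourth, use a one-sided Wilcoxon rank sum test to ask whether their changes are more positive than those of expressed genes without such sites. Finally, report the median change in each set along with the test result.

**Question 2. When are high target levels a poor guide to a microRNA, and is this such a case?**

They are a poor guide when one microRNA's targets are compared with all predicted targets inside a single tissue profile. In mouse tissue microarrays, microRNAs whose targets stand high in that sense are not detectably less abundant than those whose targets show no shift. That comparison sets one collection of genes against another, and different genes have different expression levels for many reasons.

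Here the rise is measured in the same genes, with and without a specific inhibitor. Each gene brings the same sequence and the same probes to both sides of the subtraction, and the matched oligonucleotide accounts for the general effects of dosing. The difficulty does not arise.

**Question 3. What should the student conclude if the targets rise?**

The ordinary reading is correct. In mouse liver, miR-122 lowers its target mRNAs, so blocking it lets them recover. The set can shift upward even though some predicted targets do not respond. The student should go ahead and report the rise as a loss of miR-122 repression.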